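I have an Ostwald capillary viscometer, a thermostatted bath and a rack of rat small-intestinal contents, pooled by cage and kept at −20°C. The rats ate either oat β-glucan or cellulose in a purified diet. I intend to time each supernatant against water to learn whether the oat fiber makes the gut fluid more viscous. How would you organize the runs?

Timing supernatants straight after thawing is customary, yet frozen storage can mask nearly the entire β-glucan effect, whatever the instrument. Run two aliquots per pool, one untreated and one sealed, held at 80°C for 10 minutes, mixed and cooled to bath temperature. Have a wider calibrated capillary ready, since flow may slow enormously. Heat raises control viscosity as well, so subtract heated cellulose values from heated oat values, and show the untreated results alongside. Whether heating restores the original viscosity is untested, so time a few fresh samples before and after storage if possible.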